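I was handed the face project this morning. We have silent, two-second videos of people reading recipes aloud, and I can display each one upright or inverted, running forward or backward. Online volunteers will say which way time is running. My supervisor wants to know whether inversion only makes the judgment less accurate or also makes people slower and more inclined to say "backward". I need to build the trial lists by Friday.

My instinct is to shuffle everything, but that could manufacture two of the effects we're looking for. Inversion and reversal both look abnormal, so volunteers might partly report orientation when I ask about direction. Constant flipping might also slow the inverted trials most.

So I'll make one upright block and one inverted block, with a rest between, and give half the volunteers each order. Within each, I'll randomize direction, half forward and half backward. Both get the same videos, with answers collected at the end of each clip. I'll tag blinks too, since they make direction easier to see.

From each person's "forward" rates on forward clips (H) and backward clips (F), I'll get d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2 per orientation, z being the inverse cumulative normal. I'll compare those and log reaction times, check order effects, and test each c against zero.

I expect the upright sensitivity advantage to remain, while the bias and speed gaps may disappear. The explanation isn't settled, though, and small gaps could survive, so I'll report confidence intervals.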